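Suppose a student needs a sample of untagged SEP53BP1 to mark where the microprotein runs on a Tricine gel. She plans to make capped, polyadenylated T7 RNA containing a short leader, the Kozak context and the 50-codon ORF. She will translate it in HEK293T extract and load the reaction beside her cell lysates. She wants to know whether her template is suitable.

Question 1. When does such a minimal SEP53BP1 design fail?

Answer. It fails when expressed from pcDNA3 in transfected HEK293T cells, giving mRNA without detectable protein. There, the full native leader with its upstream AUGs mutated is the remedy.

Question 2. Which fact decides her case?

Answer. She is translating in an extract. The bare ORF works there, and shortened leaders give much more protein than the full one.

Question 3. What should she do?

Answer. She should keep the short leader, translate the RNA and load the product as her marker.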